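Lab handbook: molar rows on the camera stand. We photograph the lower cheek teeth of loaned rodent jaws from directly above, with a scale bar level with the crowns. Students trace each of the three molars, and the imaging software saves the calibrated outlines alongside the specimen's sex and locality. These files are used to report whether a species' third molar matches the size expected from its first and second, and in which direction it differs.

1. Extract maximum mesiodistal length and buccolingual width from repeated photographs, so that you can estimate measurement error. Multiply them for area. Add outline area for irregular crowns, but always keep length, because it is untested whether outlines prevent disagreement between measures.

2. Carry length and area through every step on identical specimens. This matters most. Width can change along the row differently from length, so the same third molar may be too large by one measure and too small by the other. Neither is established as the right one.

3. Compare sexes and localities before combining them. A coefficient of variation above roughly 15% in a size ratio hints at a mixed sample, although this guide fails where third molars are sometimes absent.

4. Compute D = (M3 − 2M2 + M1)/M1 for each specimen and bootstrap a 95% interval for its mean. The inhibitory cascade predicts M3 = 2M2 − M1, so positive values indicate an excess.

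5. Fit M3/M1 on M2/M1 by reduced major axis, since both ratios carry error. Compare the fit with slope 2 and intercept −1.

6. With at least 40 to 50 complete rows, test the following, allowing for measurement error. A sample can sit near the line without varying along it. Exclude rows assembled from loose teeth, which usually inflate variance.
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

7. Record one direction for length and one for area. Merge them into a single verdict only when both intervals for D lie on the same side of zero. Otherwise, inspect width ratios before suggesting a developmental cause, since shape may explain the difference. Little is known about how common reversals are, so make this comparison afresh for every species.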